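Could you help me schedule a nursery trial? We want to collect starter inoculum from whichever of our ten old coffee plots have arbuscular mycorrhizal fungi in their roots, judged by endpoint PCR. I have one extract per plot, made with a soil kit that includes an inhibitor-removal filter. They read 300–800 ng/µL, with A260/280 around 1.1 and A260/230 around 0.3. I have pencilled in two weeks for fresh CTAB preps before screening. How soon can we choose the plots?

You can probably choose this week, using the extracts you have. Compounds that spoil absorbance ratios need not inhibit Taq once diluted, so expect these kit preps to amplify. CTAB preps can look slightly cleaner and still fail. Dilute each extract by its reading divided by 20, and run 2 µL per 25 µL reaction with AMV4.5NF and AMDGR. Shortlist plots giving a distinct band near 300 bp beside a blank no-template control, and confirm by sequencing. Before dropping a negative plot, try more and less template and a spike of amplifiable DNA.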